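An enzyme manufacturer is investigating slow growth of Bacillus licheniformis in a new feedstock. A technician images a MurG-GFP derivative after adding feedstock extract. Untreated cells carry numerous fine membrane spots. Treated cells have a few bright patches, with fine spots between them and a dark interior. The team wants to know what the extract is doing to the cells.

Question 1: Do the patches establish wall inhibition?

No. In Bacillus subtilis, lipid II binders produce them, but so does valinomycin, whose depolarization clusters the fluid domains carrying MurG.

Question 2: What should be scored?

Score patches, fine spots and cytosolic signal separately. Persisting spots, as here, resemble valinomycin. Vancomycin removes them, and nisin adds cytosolic fluorescence.

Question 3: Can the team conclude depolarization?

Not yet, because these patterns are unverified in this species. They should image all three reference drugs, test potential with DiSC3(5) and GFP-MinD, and check wall synthesis through MreB movement.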